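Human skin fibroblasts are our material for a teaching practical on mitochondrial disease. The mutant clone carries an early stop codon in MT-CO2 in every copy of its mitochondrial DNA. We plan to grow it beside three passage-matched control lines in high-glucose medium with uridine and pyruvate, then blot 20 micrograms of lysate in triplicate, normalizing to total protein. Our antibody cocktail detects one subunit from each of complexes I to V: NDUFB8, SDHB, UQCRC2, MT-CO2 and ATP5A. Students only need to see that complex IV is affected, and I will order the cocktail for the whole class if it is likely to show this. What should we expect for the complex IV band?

The complex IV antibody in your cocktail recognizes the very protein that the mutation cuts short. With an early stop in every copy of the mitochondrial DNA, there is no intact template to supply full-length MT-CO2. Meaningful readthrough is unlikely, and a short fragment that cannot assemble should be degraded. Even if it persisted and kept the epitope, it would not run at the normal position.

The mutant could differ from the controls in growth or mitochondrial content, which might change band intensity for less specific reasons. However, high glucose supports glycolysis, pyruvate helps regenerate NAD+, and uridine bypasses the respiratory chain's role in pyrimidine synthesis, so the cells should grow adequately. A general shortage of mitochondria would also lower SDHB and ATP5A, whereas those bands should remain broadly preserved. Ordinary variation between lines is much too small to mimic a missing band against three controls.

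Could a neighboring band fill the gap? NDUFB8 runs at roughly 18 to 20 kilodaltons and MT-CO2 at about 22, so they are close, but gels routinely used for this cocktail separate them. NDUFB8 may itself weaken, because severe complex IV loss can secondarily reduce complex I. That would not undermine your lesson, since students only need to see that complex IV is affected. As for sensitivity, 20 micrograms of fibroblast lysate is normally enough to show MT-CO2 in healthy cells, giving them a visible band for comparison.

Expect the complex IV band to be absent or barely detectable in the mutant and present in all three controls. I am very confident of that contrast, so go ahead as planned and order the cocktail for the class.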